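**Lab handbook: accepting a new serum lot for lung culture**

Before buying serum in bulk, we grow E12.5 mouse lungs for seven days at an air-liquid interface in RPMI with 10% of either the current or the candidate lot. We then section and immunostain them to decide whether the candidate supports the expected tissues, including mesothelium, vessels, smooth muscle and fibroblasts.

1. **Do not require a mesothelial outline on any surface.** WT1 and ALDH1A2 can both stain unfaithfully in normal week-old cultures, so that requirement could disqualify good serum.
2. **Begin with EMCN, ACTA2 or TAGLN, and POSTN.** These usually preserve their vessel, muscle and matrix patterns. KDR can fail despite surviving endothelium.
3. **Test each antibody on independent day-seven explants from the current lot.** The evidence behind these choices is limited, so retain only what reproducibly labels the correct structures here.
4. **Run uncultured E14.5 lung alongside.** Good staining there helps separate culture effects from reagent trouble.
5. **Log mesothelium as not assessable unless its markers pass, and omit coverage figures.** Absent, patchy or stray signal does not alone demonstrate cell loss or bad serum.
6. **Score masked current-lot slides before judging the candidate.** If they fail, amend the criteria or drop the marker, because the standard must accept normal cultures.
7. **Study mesothelium separately if needed.** Use uncultured lungs, since shorter cultures and lineage labels each need validation first.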